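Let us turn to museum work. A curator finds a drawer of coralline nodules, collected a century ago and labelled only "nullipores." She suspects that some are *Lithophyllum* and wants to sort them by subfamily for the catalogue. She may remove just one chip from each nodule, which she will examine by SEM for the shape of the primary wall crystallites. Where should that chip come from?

She should choose a chip containing hypothallus, either the original basal cells or a later layer spreading over an old conceptacle. In *Lithophyllum*, the outermost walls between those filaments display regular rhomboidal plates. An easy surface flake may contain only perithallus and epithallus, whose crystallites tend to look granular, and the nodule could be misfiled. The evidence is slim, laboratories disagree, and other groups might have such plates too. Before changing any labels, she should therefore examine the same tissue in sequenced examples of each candidate genus, and so should you.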